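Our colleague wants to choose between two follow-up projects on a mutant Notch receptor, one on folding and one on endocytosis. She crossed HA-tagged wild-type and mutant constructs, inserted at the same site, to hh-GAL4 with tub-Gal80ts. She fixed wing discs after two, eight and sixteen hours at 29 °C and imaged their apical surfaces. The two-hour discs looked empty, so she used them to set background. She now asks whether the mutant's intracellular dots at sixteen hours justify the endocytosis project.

The choice is premature, and the slides she treated as blanks are the place to start. Two hours of induction can already produce detectable Notch in scattered, isolated posterior cells. That young protein sits in endoplasmic reticulum (ER) puncta around the nucleus, below the planes she imaged. By sixteen hours, molecules of many ages are mixed, so a dot could hold protein that never left the ER or protein retrieved from the surface.

She should reimage the early discs at high magnification through their full depth, taking background from the anterior compartment. She should then repeat the two-hour shift, return larvae to 18 °C, and fix at intervals. Wild-type Notch should coincide with Calnexin initially, reach Golgin84-positive Golgi at about one hour, cover the apical membrane at two, and appear in Rab5 or Rab7 endosomes at four.

A mutant that stays with Calnexin while the wild type advances favours the folding project. Surface arrival followed by abnormal endosomal accumulation favours endocytosis. These timings rest on limited qualitative evidence, and similar images would not exclude a modest rate difference.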